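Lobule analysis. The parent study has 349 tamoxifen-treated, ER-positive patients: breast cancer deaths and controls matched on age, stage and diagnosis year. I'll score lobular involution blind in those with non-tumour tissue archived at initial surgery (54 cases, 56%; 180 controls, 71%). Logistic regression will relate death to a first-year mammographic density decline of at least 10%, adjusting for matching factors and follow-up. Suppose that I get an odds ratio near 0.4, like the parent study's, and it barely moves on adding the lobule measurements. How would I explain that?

I start with what a scored lobule has lived through. It involutes over decades, is removed at surgery, waits briefly and is fixed. That wait may alter its transcripts, but hardly its size or acinar count. It never meets tamoxifen. The tissue left behind then spends a year under oestrogen receptor blockade, and its epithelium and stroma may regress. My slide therefore records starting architecture, while the mammograms record subsequent response.

Could requiring archived tissue distort the association? I keep 56% of cases and 71% of controls, but unequal sampling by outcome alone cancels out of an odds ratio. Availability would have to depend on density decline differently in cases and controls. To manufacture 0.4 from nothing, that selection imbalance would have to be about 2.5-fold. Larger tumours might leave less normal tissue in a block, but the blocks were stored before any decline occurred, and agreement with the parent estimate argues against substantial distortion.

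Could noisy scoring conceal confounding? A few lobules sample a breast imperfectly, so adjustment will be incomplete. Still, to explain an association this strong, involution would need strong links to both decline and death, and even a moderately reliable score should then shift the estimate noticeably.

I would conclude that women whose density falls by at least 10% have roughly 60% lower odds of breast cancer death, largely independently of measured baseline involution. That fits density decline marking effective tamoxifen exposure and response, including adherence, which pretreatment lobules do not capture. It leaves open whether lobular change during treatment contributes.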